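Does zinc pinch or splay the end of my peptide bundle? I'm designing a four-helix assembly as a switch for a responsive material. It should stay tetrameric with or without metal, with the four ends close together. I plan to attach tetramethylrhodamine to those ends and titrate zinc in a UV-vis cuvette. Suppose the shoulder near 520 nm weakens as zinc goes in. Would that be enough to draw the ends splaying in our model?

Accepted answer: It would support drawing two states, but you need another measurement to choose which is splayed. That shoulder belongs to rhodamine H-dimers, which form when dyes meet with their faces aligned. In an intact bundle, where they can reach one another either way, less stacking need not mean more distance.

The cautionary example is a KcsA potassium channel variant in detergent. With plenty of tetramethylrhodamine on its inner gate, it shows less dimer when closed, with the sites together, and more when acid opens it. The intuitive interpretation is exactly backwards there. It isn't established that designed peptides or metal triggers behave like this, so don't simply flip your interpretation either.

Here is what I would do.

First, assemble one lot of bundles with around 0.4–0.6 dyes per peptide and another with around 0.05. Most fluorescent bundles in the second lot will have a lone dye.

Second, measure steady-state anisotropy for both lots, with and without zinc, at the same temperature. Nearby copies of a dye pass energy among themselves (homo-FRET), which scrambles polarization. Calculate the sparse value minus the heavy value for each condition to see how much depolarization the neighbors add.

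Third, get lifetimes with and without zinc. You need them to be constant, because a drop in lifetime pushes anisotropy up and could pass for splaying. If they shift, get the direction from independent structural work.

Fourth, keep your UV-vis titration, subtracting blanks and plotting A520/A554 from one heavily labeled lot. Once you know independently which endpoint has the wider spacing, you will know which way that ratio runs in your bundle and can use it as a convenient state readout.

Don't put distances on the figure unless you have modeled the dark dimers and mixed labeling. Given steady lifetimes, draw the ends splayed if zinc narrows the anisotropy gap, and pinched if zinc enlarges it.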